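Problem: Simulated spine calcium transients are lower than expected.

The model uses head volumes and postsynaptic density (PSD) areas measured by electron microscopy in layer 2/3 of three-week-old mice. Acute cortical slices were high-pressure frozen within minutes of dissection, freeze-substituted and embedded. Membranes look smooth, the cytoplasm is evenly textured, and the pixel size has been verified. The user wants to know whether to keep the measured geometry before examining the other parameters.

Keep the head and PSD dimensions as measured, and move on to the model's other inputs. These slices were high-pressure frozen and freeze-substituted, so they already provide the near-native reference.

Geometry needs attention when slices have been immersed in aldehydes and conventionally dehydrated. Heads can then shrink while PSDs do not, and the provisional remedy is to multiply head diameter by 1.22 and head volume by 1.81, with PSDs untouched. That effect varies among laboratories, so check it against frozen tissue if chemically fixed samples are ever added. Applying it here would oversize the heads and nearly halve transients that are already low.

Continue with routine troubleshooting:

1. Confirm the volume units, remembering that 1 µm³ is one femtoliter.
2. Review channel density and the fraction of current carried by calcium.
3. Review buffer concentrations and extrusion rates.
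4. Make sure the simulated and expected values both refer to free calcium.

Report the dimensions as those of frozen slices, noting that slicing can cause some swelling relative to living brain.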